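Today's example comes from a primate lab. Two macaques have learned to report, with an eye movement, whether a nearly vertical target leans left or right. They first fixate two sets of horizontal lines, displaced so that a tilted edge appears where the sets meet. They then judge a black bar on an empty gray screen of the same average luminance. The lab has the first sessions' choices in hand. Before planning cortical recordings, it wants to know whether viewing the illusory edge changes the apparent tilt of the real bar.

Notice that the horizontal lines vanish when the bar arrives. The monkey gets a new kind of contour and a new background at once. Tilt aftereffects shrink when backgrounds differ, even at equal luminance, so an empty screen could hide real transfer.

The essential move is to put the bar among lines. Keep the inducers' orientation, thickness, spacing and luminance, with the same field and aperture. Remove the displacement so that the edge disappears, run these unbroken lines midway between the adaptor's line positions, and draw the bar over them.

Could the crossings be responsible for any effect? Make a second display whose lines stop short, clearing about 0.5° for a 0.1° bar. Scatter their ends by up to 0.3° so that they create no edge.

Then add two mismatches at equal mean luminance: plain gray, and short vertical lines. Give both short-line displays the same total line length, and jitter the vertical lines' positions so that gaps cannot betray the tilt.

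Collect unadapted choices on all four, and counterbalance the adaptation blocks. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar orientation. Adapted b minus that background's baseline b is your aftereffect. Compare backgrounds within each monkey, with bar-to-bar adaptation as a yardstick, and expect even matched transfer to fall well below it.

If lines merely make judging harder, a will drop. If sessions allow, also cross two backgrounds between adaptor and test. Similarity favors both matching pairs, while salience favors a conspicuous adaptor followed by a faint test.

The evidence here comes from few observers, and the mechanism is unsettled, so measure the benefit in these animals. Backgrounds seem to matter most for weak foregrounds, and any bar other than black needs piloting. Above all, do not infer separate neural populations from a null on gray.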